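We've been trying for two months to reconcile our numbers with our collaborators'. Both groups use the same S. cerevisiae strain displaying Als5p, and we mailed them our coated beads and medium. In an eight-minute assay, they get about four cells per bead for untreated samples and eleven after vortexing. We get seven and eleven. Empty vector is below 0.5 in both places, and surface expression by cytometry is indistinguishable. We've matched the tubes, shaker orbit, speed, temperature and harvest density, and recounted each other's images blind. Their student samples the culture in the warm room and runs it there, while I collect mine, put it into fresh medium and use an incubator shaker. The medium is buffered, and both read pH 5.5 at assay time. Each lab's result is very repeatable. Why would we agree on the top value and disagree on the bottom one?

Your untreated cells are probably already partly activated by the transfer into fresh medium. Als5p responds to force by clustering into amyloid-like surface patches that bind more strongly. If you pellet and resuspend, even once and gently, you give the cells a smaller dose of the vortex treatment, which their student avoids by sampling directly. Vortexing takes both populations to the same ceiling of eleven, and cytometry agrees because clustering rearranges the protein without changing its amount.

The next candidate is the medium change itself, which restores sugar and removes anything secreted or shed that might compete for the beads. Matching pH doesn't control for that. Cooling or waiting during collection is a more distant third.

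To separate these, split one culture four ways. Assay the first directly, with a wide-bore tip. Put the second through your usual procedure. Handle the third identically, but return it to its own supernatant. Leave the fourth on the bench for the same time, inverting gently before sampling. Run each with and without vortexing, keeping cell input and the delay before adding beads constant.

If handling is responsible, the direct and bench samples should give about four, and both resuspended samples about seven. If only fresh medium gives seven, it's the medium, and if the bench sample rises, it's cooling or waiting. Ask your collaborators to try your transfer too, since moving their four to seven would be the strongest confirmation.

I'd then adopt direct sampling in both labs, since your medium is already buffered. If you need the exchange, use prewarmed medium, spin at 500 to 1,000 g for three minutes, resuspend by inversion, and test whether a 30 to 60 minute rest lowers the baseline. This may still leave the cells activated, so try it first with their own supernatant and accept it only if binding matches the direct sample.

Should your direct sample still give seven, swap videos of everything from flask to counting. A quick vortex before reading OD is just the sort of habit that never reaches a written protocol.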